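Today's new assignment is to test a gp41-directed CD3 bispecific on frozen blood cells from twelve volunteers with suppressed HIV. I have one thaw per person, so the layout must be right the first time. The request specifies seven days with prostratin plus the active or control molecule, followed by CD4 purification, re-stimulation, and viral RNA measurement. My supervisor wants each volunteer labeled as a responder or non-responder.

I cannot justify "non-responder" without knowing what prostratin does alone. PKC agonists can depress re-stimulated RNA in some people, potentially hiding killing even against a matched control. The evidence is sparse, and a pilot would not identify which other volunteers are affected.

Each thaw must therefore include replicated vehicle and prostratin-only wells, re-stimulated like the rest. Using a preset rule, I will mark anyone whose prostratin/vehicle ratio falls below one by more than replicate noise. Everyone's active/control ratio gets reported, but a flat result in a marked volunteer will read "inconclusive."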